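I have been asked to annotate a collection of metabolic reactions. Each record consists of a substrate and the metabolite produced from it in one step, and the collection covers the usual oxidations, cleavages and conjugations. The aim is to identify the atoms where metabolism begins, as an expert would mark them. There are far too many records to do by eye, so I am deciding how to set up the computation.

My most consequential early decision is how to pair up the atoms. These equations are unbalanced, and a program that tries to find an origin for an added group may take atoms from elsewhere in the substrate. I would then read its mistaken correspondence as chemistry.

This seems to be why RXNMapper returns several times more partly correct annotations than maximum common substructure (MCS) matching, and substantially fewer perfect ones. I should not blame machine learning generally, because LocalMapper is comparable to MCS. My default will be MCS.

Neither the cause nor the generality of that gap is settled. I will test the candidates against expert labels with separate totals for exact, partial and neighbour-only matches, and inspect the partial ones for relocated atoms. A single overlap score could select the worse tool.

Even a sound alignment only shows what changed. I still need rules for additions, eliminations and complex reactions to say where each started, followed by symmetry expansion. I will set aside multistep records, simultaneous changes and chiral inversions.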